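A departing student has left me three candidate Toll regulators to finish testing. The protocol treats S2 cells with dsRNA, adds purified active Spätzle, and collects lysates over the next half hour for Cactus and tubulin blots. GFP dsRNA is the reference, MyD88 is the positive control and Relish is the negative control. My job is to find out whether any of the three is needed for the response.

The readout here is Cactus degradation within minutes, which happens before any target promoter is involved. I would distrust Relish as a negative control with a Spätzle-induced Drosomycin reporter, because that output can need Relish as well as Dorsal. Labs disagree about that requirement, so I would test it beside MyD88 and Imd knockdowns if we added the reporter. Signalling from Toll to Cactus does not run through Relish, so I will keep the protocol.

I will verify the knockdowns, then collect stimulated and unstimulated samples for every dsRNA in independent repeats. Using unsaturated bands, I will divide Cactus by tubulin and calculate the percentage remaining as 100 × stimulated ratio / unstimulated ratio. I will also compare starting Cactus levels, as I would for any degradation assay.

Cactus should fall in the GFP and Relish samples and persist after MyD88 silencing. If those controls behave, a candidate whose knockdown reproducibly preserves Cactus is needed for this step, and I will confirm it with a second dsRNA.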